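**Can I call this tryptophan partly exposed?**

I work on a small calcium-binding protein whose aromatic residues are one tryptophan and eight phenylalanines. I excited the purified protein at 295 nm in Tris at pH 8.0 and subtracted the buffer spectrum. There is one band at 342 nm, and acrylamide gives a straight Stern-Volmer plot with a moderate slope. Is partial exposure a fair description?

**Best answer**

Yes, it is. A band like yours can mislead when a protein contains tyrosines, because some ionize near pH 8. The resulting tyrosinate absorbs at 295 nm and emits at 340-345 nm, imitating a partly exposed tryptophan. With such a protein, you would measure a tryptophan-free variant before interpreting anything.

Your protein has no tyrosine, however, and phenylalanine is not appreciably excited at 295 nm. You can skip the variant and read the data normally. Report the maximum and the quenching constant as consistent with partial exposure.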